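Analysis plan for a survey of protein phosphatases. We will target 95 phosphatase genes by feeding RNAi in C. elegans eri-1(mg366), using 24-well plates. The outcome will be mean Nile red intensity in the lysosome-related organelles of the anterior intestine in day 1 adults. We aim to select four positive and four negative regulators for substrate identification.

All hits will be remeasured in N2, in four biological replicates, before selection. Ranking on eri-1 alone could misassign genes, since some effects take the opposite sign in wild type while many simply diminish. Effects will be log fold changes from strain-matched vector controls.

Discordant clones will be reassayed in both strains concurrently, using shared cultures and synchronized animals. Concordant genes will be eligible immediately. Genes that remain discordant in healthy worms will be reported by strain, and will join either group only after a mutant or rescue establishes their direction.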